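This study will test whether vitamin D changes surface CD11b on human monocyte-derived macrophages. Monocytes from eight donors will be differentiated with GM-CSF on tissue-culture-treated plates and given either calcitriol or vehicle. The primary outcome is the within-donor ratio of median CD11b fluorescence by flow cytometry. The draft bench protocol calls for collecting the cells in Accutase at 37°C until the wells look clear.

Open-ended warm digestion could lower the very signal being compared. It reduces CD11b staining on mouse GM-CSF macrophages, and unequal losses would survive donor pairing. We will instead digest for ten minutes at room temperature, collect into cold serum-containing medium, gently scrape the remainder, and pool. Because the mouse evidence is limited and human cells need separate validation, parallel wells from both arms will receive 15 minutes of EDTA on ice before scraping. If live-cell Accutase-to-EDTA intensity ratios fall below one beyond replicate variation, we will shorten digestion or adopt EDTA.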